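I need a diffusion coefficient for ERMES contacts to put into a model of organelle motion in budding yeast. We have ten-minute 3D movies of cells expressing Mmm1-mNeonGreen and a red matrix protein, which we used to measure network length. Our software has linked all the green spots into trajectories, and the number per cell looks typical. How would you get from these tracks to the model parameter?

First establish which tracks belong to contacts. About a quarter of cells with C-terminally tagged Mmm1 contain foci separate from mitochondria and other ERMES subunits, even when counts look typical. Pooling everything would mix their motion into your coefficient.

Overlay the channels slice by slice and retain tracks that adjoin mitochondria throughout. Long duration alone is no proof. Report the fractions of tracks removed and cells affected, then fit mean squared displacement against lag time, checking that it is linear. Confirm the estimate using tagged Mdm12 or Mdm34 with your matrix marker.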